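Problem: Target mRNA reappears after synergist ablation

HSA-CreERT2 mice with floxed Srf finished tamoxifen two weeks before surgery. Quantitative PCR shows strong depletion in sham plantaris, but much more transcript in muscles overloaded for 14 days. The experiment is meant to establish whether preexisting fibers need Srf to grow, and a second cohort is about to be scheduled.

Keep the period from surgery to harvest free of tamoxifen. Extra doses may also delete Srf in differentiating satellite cell progeny, making impaired fusion resemble a fiber defect. Your shams show that induction worked, and the rebound can come from progenitors, infiltrating cells or newly fused nuclei. Quantify it inside fibers by in situ hybridization, and regard normal growth as uninformative if much has returned. Support for progenitor deletion is indirect and varies by lab, so test sorted differentiating myogenic cells on days 3–7, prolonging washout if you detect tamoxifen-dependent recombination.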